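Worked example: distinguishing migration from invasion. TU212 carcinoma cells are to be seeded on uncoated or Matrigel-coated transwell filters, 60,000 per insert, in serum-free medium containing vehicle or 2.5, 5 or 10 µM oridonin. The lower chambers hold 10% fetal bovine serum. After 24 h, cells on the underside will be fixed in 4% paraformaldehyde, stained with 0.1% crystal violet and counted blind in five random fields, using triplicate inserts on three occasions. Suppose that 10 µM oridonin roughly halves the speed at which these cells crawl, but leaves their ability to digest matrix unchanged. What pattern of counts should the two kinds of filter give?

Let's start with what a cell must do to be counted. On the uncoated filter, it has to crawl to a pore and squeeze through. On the coated filter, it has to open a path through Matrigel and also do that same crawling. Movement contributes to both counts, so we can lower the invasion count without touching matrix digestion.

Could the endpoint hide the slowdown? If nearly all the control cells crossed the bare filter early, slower cells could catch up by 24 hours, and the drug would appear to affect invasion selectively. That requires most of our 60,000 cells to leave the upper surface. With an adherent carcinoma line, we would usually expect plenty to remain, so counts should still respond to speed.

We should also consider cell loss, since oridonin can inhibit growth and cause apoptosis. To rival the assumed slowdown, it would have to halve the viable population within a day. A smaller loss is more plausible and would lower both counts somewhat further without changing the pattern. A matching serum-free viability well would tell us its size.

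So we expect fewer cells on coated than on uncoated filters, and a dose-related fall on both, to roughly half of their respective vehicle counts at 10 µM. For illustration, 200 cells per field might become 100 on uncoated filters, while 80 become 40 on Matrigel, leaving the coated-to-uncoated ratio at 0.4. The proportions need not match exactly, because crossing involves a delay and digestion takes part of the time. We would read this broadly parallel fall as reduced motility, with the lower Matrigel count providing no separate evidence of impaired matrix digestion.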